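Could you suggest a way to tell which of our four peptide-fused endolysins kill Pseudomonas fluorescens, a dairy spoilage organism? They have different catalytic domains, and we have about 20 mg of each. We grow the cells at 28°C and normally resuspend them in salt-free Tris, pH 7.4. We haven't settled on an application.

With four different proteins, be careful about letting habit choose a single test condition. Whichever works best far from that condition will be undervalued. In crystallography, a perfectly good charged inhibitor can fail to bind when soaked in at the crystals' customary pH.

Your resuspension buffer could produce a comparable false negative. Against Salmonella, a fusion can look dead in it, even by plating, yet kill in HEPES at pH 7.4 or Tris at 8.0. The cause is unknown, and for your organism this is only a suspicion.

To settle it, try 20 mM Tris and HEPES, each adjusted to both pH values at your assay temperature. Follow viable counts from zero through 12 hours, with a storage-buffer control for every condition, before calling any fusion inactive.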